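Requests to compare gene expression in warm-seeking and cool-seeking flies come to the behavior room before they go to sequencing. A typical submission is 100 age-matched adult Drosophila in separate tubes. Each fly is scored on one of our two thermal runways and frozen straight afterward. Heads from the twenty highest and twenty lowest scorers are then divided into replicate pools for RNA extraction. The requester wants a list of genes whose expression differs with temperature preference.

Score each fly once, three minutes after release. The gene list depends on this choice. At 20–30 minutes per fly, a submission fills whole days, and because preference climbs through the light period, the warm pools collect flies frozen late. Genes that merely cycle daily then appear to be linked to preference.

1. **Prepare the runways.** Allow ten minutes for the 18–30°C gradient to stabilize, and check the Fluon on the walls and ceiling. Keep the light constant, the room around 25°C and humidity at 50–65%, so that all flies face the same choice.
2. **Verify the wait for a new stock or runway.** Three minutes has been examined only narrowly, and slow walkers may need more. Compare about a dozen spare flies at each of 3, 10 and 20 minutes. Use a longer trial only if the drift is large enough to affect the sorting.
3. **Book the same two mid-afternoon hours each day.** Divide 120 minutes by trial plus handling time to get capacity. With two minutes of handling, that is 24 flies per runway, so 100 flies fit easily into three sessions. Add sessions when needed, since extending them brings back the time-of-day bias.
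4. **Randomize the order.** This keeps rack position and source vial from lining up with testing time.
5. **Release one fly and leave it for three minutes.** Without companions, a fly settles about this quickly. The longer customary wait belongs to group assays and gains little here.
6. **Read the temperature where it sits.** No track is needed. Check infrared readings against a contact probe, because metal and plastic lids distort them.
7. **Freeze the fly, log the time and recheck the gradient.** A constant delay before freezing keeps handling effects on RNA comparable.
8. **Inspect the ranking before pooling.** Warm and cool groups should have similar testing times, days and runways, because pooling makes any imbalance hard to correct.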